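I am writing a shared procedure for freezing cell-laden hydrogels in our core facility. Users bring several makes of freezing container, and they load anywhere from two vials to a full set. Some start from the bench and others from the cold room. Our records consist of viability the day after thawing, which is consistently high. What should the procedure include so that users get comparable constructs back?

Above all, require a measured cooling curve for each container as it is actually used. Two models advertised at 1 °C/min can differ around threefold in the time they take to cool, and your users' loads and starting temperatures add more variation. Your records could look excellent regardless, because injured cells often pass an early stain before they stop growing, secrete poorly or die.

1. Have each user choose one load and one starting temperature. Medium-filled blanks can occupy unused slots.
2. Prepare a dummy vial with the normal volume of freezing medium and a logging probe suitable for −80 °C. Make sure the cable leaves no gap under the lid.
3. Rehearse the whole process, including cold equilibration, about four times. Collect readings at intervals of one to five minutes until they level off.
4. Graph each run and calculate the rate as 30 °C divided by the minutes from −10 to −40 °C. Accept a gradual, repeatable decline near 1 °C/min. Treat arrival at −80 °C in under an hour as suspect.
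5. Replace fast containers, or give them extra insulation or thermal mass, and test them again.
6. Label each approved container with its load, starting temperature and freezer position. Add a minimum hold before nitrogen transfer, based on its slowest run.
7. Freeze trial constructs, keeping unfrozen ones from the same preparation. Return thawed constructs to culture and score dead fraction, cell number, spreading and a relevant secreted factor at 24 and 96 hours.
8. Measure the gels and multiply cell density by volume, since shrinkage alone can raise density by a third or more.

Approve a setup when survival is stable, growth restarts and secretion accumulates, although it may remain below unfrozen levels. The evidence linking late damage specifically to cooling rate in hydrogels is limited, so judge each container by these checks and do not ban a design outright. Repeat them whenever the container, load or freezer changes.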